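It is easy to read a crab's nearly hormone-free storage organ as proof that the hormone was released at molting. But the hormone sits in small patches that tear off during dissection, especially around the molt. A peptide spread throughout the organ barely changes, giving false reassurance.

In general, incomplete recovery can take far more of one component than of the rest.

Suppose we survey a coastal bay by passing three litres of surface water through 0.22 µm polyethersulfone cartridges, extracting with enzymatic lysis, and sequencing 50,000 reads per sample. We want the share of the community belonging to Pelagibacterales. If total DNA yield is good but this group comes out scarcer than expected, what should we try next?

Here too, recovered material represents the original, and anything unusually easy to lose will be underreported.

| Crab | Bay |
|---|---|
| Dissection | Filtration |
| Hormone in fragile patches | Small, slender cells |
| Steady control peptide | Good total DNA yield |
| Apparent release | Apparent scarcity |

The group's share will tend to read low, and deeper sequencing cannot restore cells that never reached the extraction. Unlike a torn organ, however, a cartridge cannot be inspected for completeness. You must examine what left it.

**Know:** Fresh 0.22 µm coastal filtrate commonly contains about a tenth of the prokaryotes, 9-15% with polyethersulfone and other amounts with other materials. These cells are smaller than average, and Pelagibacterales are overrepresented among them.

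**Do next:** Sample again and save the outflow. Count it against whole water by flow cytometry, collect its cells on 0.1 µm, and sequence them beside the cartridge. Weight the two profiles by their cell counts for a rough estimate of how much of the shortfall filtration explains.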